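Three days after seeding, a layer of brain barrier cells made from mouse stem cells still has low electrical resistance. Many human versions would already be tight. Yet the mouse layer is sound, and for reasons unknown simply needs about a week. Discarding it wastes a good culture.

An antibiotic plate can deceive in a similar way. Most resistant E. coli mutants show up within two days, but those resisting sulfonamides grow too slowly under the drug to be seen by then. In each case, a capable subject fails because the test closes too soon.

**Exercise**

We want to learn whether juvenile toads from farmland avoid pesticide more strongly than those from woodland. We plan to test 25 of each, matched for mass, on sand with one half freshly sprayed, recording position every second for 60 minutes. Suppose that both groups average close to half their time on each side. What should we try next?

**Solution**

Both groups face a single early deadline. Equal treatment seems fair, but subjects that will respond later and subjects that never will look alike until enough time has passed.

The sixtieth minute is our version of the two-day plate reading, and toads that have yet to choose a resting place resemble the unsealed layer. Both means would be drawn towards 50%, and we might abandon a real difference between populations. Whether one exists remains open until a longer test is run.

What is known is that an hour can show no preference for a product that toads clearly avoid over a day. Treat the result as inconclusive, since its confidence intervals don't restrict what either group does later. Trade frequency for duration: repeat for 24 hours, starting both groups at the same time of day, with infrared at night and one position scored every 15 minutes. Plot cumulative occupancy for each population, extend the recording if either is drifting, and then compare them.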